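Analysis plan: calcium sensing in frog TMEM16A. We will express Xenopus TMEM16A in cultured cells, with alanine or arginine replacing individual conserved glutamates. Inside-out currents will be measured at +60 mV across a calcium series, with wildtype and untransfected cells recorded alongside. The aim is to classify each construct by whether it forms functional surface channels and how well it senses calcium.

Functional status will be assigned using the activator whose potency changes least across the mutants. Wildtype potency will not guide this choice, since it does not carry over to damaged sites. In mouse TMEM16A, cadmium is about a thousand times less potent than calcium, but at millimolar levels it opens mutants unresponsive to 10 mM calcium or strontium. No engineered cysteine is required. A calcium-only criterion could thus misclassify working channels.

Because transfer to the frog protein is uncertain, we will first screen calcium, strontium and cadmium on wildtype and the most impaired constructs. Cadmium will span 10 µM to 10 mM in chelator-free solution. We will fit I = Imax/[1 + (EC50/c)^h], with concentration c and Hill coefficient h, reporting EC50 as a lower bound wherever no plateau appears.

The selected activator will end every recording. Responses must be reversible and absent from untransfected patches. Constructs responding only to this activator will be classified as functional with impaired calcium activation. Those responding to nothing will remain unclassified.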